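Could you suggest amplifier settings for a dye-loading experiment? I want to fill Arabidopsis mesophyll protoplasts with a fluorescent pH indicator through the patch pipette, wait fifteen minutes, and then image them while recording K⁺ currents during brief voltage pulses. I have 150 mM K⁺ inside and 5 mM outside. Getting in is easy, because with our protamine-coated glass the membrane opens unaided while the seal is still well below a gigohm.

Most people would load at −60 to −80 mV, but in protoplasts that open before sealing, that often brings a mounting inward current and cell loss. Dial in 0 mV before touching the cell and leave it there throughout loading. Expect the current to subside and steady, usually inside ten minutes, then test the seal with small steps. Return to zero for 20–30 seconds after each pulse, accepting that K⁺ channels stay open. Only one laboratory's experience supports this, so watch drift and survival in your first cells.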